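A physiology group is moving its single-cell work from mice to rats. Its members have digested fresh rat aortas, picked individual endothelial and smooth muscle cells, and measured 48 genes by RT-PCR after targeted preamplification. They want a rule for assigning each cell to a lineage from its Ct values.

Suppose muscle cells contain M copies of Myh11 and endothelial cells carry a small fraction, f, of that. Preamplification can make both detectable, so requiring absence could reject all endothelium.

Each cycle doubles the product, so their Ct values differ by log2(M/fM) = −log2(f). Level therefore preserves the distinction. Splitting that distance gives cutoff = (candidate median Ct + muscle median Ct)/2.

This background is unestablished in rats, so plot both groups first. Given a clear gap, retain Cdh5-positive cells with later or undetected Myh11. Confirm that they express Gpr116 and Eltd1 and largely lack Lgr6 and Mrgprf, after validating those markers in rats.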